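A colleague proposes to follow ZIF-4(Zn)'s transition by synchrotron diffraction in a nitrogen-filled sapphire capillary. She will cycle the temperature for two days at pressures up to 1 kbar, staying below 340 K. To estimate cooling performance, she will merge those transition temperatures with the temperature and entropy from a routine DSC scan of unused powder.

Review: These conditions lastingly change ZIF-4(Zn) in a calorimeter, so expect the same in a capillary: a transition about 50 K higher, a roughly tenfold smaller entropy change and eventually some dense polymorph. Whether lodged gas or damage drives the shift, merging would mix two materials. She should compare wide ambient DSC and room-temperature diffraction before and after exposure. If they differ, she should fit pressurized points alone and report the exposed ΔS both per total and per active mass, the latter a minimum if diffraction misses inactive material. Approve the plan once it includes recovering powder for DSC.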